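To learn whether a protein binds cell-surface sugars, people compare normal hamster cells with mutants that lack them. I read that even a young mutant stock can hold sugar-making cells, which soon dominate and erase the difference. Where they come from is unknown, but staining individual cells reveals them.

My other reading concerns yeast engineered to scramble a chromosome on command. Colonies recovered under stress can be mostly unscrambled, probably in part because scrambling kills or slows its carriers. Why the others withstand the stress is unexplained, and it takes genotyping to tell them apart.

I see a common pattern: the measurement credits the intended type with whatever grew.

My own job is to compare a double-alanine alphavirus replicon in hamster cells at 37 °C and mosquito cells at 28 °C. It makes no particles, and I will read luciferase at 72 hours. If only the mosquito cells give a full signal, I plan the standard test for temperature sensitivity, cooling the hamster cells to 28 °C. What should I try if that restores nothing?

I too would be trusting a bulk measurement of something that has had time to evolve. Any member that drops a costly alteration can outbreed those that keep it. My equivalent of the sugar makers and unscrambled yeast would be wildtype RNA, which luciferase can't distinguish from mutant. I would overestimate fitness in mosquito cells, then work through one needless host explanation after another. Nor could I cure it by subcloning, as with the hamster stock, because the polymerase makes new errors in every transfection.

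So sequencing comes next, or preferably before the cooling. Wildtype can supplant a double mutant in two to three days in one host, concealing that both need the residues. I'll keep input transcript and collect RNA at 4, 12, 24, 48 and 72 hours. After DNase treatment I'll amplify across both codons, including a control without reverse transcriptase, and measure the wildtype share of each peak. If it climbs, I'll stop treating the signal as the mutant's and repeat from a newly isolated clone. If it doesn't, I'll sequence the rest of the replicon before proposing any mechanism.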